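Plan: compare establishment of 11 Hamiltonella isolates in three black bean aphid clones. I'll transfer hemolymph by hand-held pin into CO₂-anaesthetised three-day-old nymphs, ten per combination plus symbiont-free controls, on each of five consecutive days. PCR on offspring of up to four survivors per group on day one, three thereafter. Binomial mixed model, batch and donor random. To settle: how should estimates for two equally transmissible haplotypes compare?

A pin carries a small, variable amount of hemolymph into the nymph. A positive offspring means that the bacteria established and reached the embryos. The estimate is the proportion of tested survivors that transmit, so a nymph killed by the stab reduces the available sample without counting as a failed transfer.

Handling could be rougher on day one, with more deaths or less consistent doses. To create a haplotype difference, however, it would have to fall disproportionately on one haplotype's isolates. Here every isolate and clone combination is stabbed every day, so both haplotypes share any poor day, and the batch term accounts for shifts in overall success. Testing four survivors on day one gives that day a quarter of the maximum sample instead of a fifth, again for both haplotypes. Extra deaths would mainly cost precision, and only if a group dropped below its quota of three or four out of ten.

The design allows up to 16 recipients per combination, or 48 per isolate. At a rate near 50%, the binomial standard error for one isolate is roughly 7 percentage points, somewhat more with donor variation, and less for haplotypes represented by several isolates.

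Two equally transmissible haplotypes should therefore give similar estimates, differing only by sampling error, with an odds ratio near one and a confidence interval that usually includes one. Keep all five days and fit the model as planned.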